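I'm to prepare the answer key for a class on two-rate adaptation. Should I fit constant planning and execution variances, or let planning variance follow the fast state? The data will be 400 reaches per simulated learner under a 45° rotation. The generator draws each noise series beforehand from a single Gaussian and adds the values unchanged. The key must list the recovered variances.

Holding a term at zero makes me pause, since any real contribution gets charged elsewhere. A polymer film fitted without its slip comes out with too low a viscosity. In people, fast planning noise apparently grows with the fast state, and leaving that out exaggerates execution noise at planning's expense.

But that requires some growth to leave out. These noise values exist before any learning happens and are never rescaled, so they cannot depend on the state, however large the rotation. Constant variance is exactly true of this generator.

I'll fit the constant-variance model to each learner by Kalman-filter likelihood, and put those planning and execution estimates in the key.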